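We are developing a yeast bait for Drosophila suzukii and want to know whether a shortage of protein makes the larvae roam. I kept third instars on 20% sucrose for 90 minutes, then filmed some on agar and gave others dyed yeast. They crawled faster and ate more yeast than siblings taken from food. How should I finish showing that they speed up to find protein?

Test water first. In D. melanogaster larvae, this treatment also causes thirst: drinking roughly doubles, and water alone restores normal crawling. Your species needs its own check.

Give sucrose-treated larvae 15 minutes on plain water, then compare their speed with fed larvae and larvae left on sucrose. If they slow to the fed level while still lacking protein, that points to water balance. Any remaining gap may be nutritional. Run a separate rescue for yeast intake, because an appetite for protein does not tell you why a larva moves faster.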